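In HeLa cells where light-driven degradation of the protective enzyme GPX4 triggers ferroptosis, a death caused by lipid oxidation, the iron chelator deferoxamine (DFO) at 100 µM inhibits spread to neighbors but leaves the triggered cells unprotected. Pretreatment for 4 or 8 hours does not protect them either. The membrane-permeable chelator 2,2′-bipyridyl does. Testing DFO alone would therefore wrongly suggest that triggered cells die independently of iron.

The likely explanation is that DFO reaches intracellular iron poorly. Alternatively, it may protect all cells weakly, enough to save only neighbors with intact GPX4.

In this system, test iron dependence with 100 µM bipyridyl, which blocks death in both triggered cells and neighbors. Results differ between labs, so check both chelators in your own cells:

1. On one plate, compare vehicle, 100 µM DFO and 100 µM bipyridyl, each with and without light. Dilute bipyridyl 1:1000 from a 100 mM stock in DMSO (15.6 mg/mL), and match all wells at 0.1% DMSO.
2. Try adding the chelators 30–60 minutes before illumination, and keep them present throughout.
3. Identify construct-expressing cells and their nonexpressing neighbors before illumination, because the construct's fluorescent tag is degraded too.
4. Plot percent death over time for each population separately, and compare areas under the curves. Pooling can make reduced spread look like partial rescue of all cells.

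If a chelator is toxic without light, lower its dose or shorten exposure. If DFO protects triggered cells, keep using it. If only bipyridyl does, confirm that GPX4 is still degraded in its presence, then use bipyridyl. Because it also binds other metals, corroborate ferroptosis with the lipid antioxidant ferrostatin-1 at 3–5 µM. Try adding that before illumination, since later addition protects only neighbors in this system. If neither chelator protects, use ferrostatin-1 and an illuminated control construct lacking the degradation tag to look for another form of death or light toxicity.

DFO remains suitable if you only want to inhibit spread in this HeLa system. That result alone does not locate the iron involved.

Whether DFO fails in the same way with higher doses, longer pretreatment, other cell lines or other triggers isn't established. That includes other GPX4 degradation tools, light-driven lipid oxidation and high-dose GPX4 inhibitors. Whenever DFO fails to rescue, run the bipyridyl comparison before concluding that death is independent of iron.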